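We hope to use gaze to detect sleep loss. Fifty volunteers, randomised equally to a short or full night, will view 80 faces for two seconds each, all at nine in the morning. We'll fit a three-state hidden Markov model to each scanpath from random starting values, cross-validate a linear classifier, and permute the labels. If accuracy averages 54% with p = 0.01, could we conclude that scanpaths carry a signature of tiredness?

Time of day would be most people's first objection, but you are testing everyone at the same hour.

My concern is that an arbitrary choice is made once, before any uncertainty is calculated. Whatever variation that choice contributes is left out, so a finding can look firm and still disappear when the choice changes. Face research offers a similar pattern, of unknown cause: women's preference for slimmer male faces holds across groups rating photographs, yet vanishes with 3D models shown from two angles.

Your unvaried choice is the starting point of the fits. Permutation rearranges labels while leaving the models untouched, so you could announce a marker of tiredness that a colleague cannot recover from your own data.

With scanpaths this short, the seed can decide significance even after averaging over 80 faces, which makes that p-value provisional. Choose at least ten seeds beforehand. Under each, refit every model, cross-validate, and shuffle labels between participants about 2,000 times. Check that shuffled accuracy is near 50%, and look for leakage if it is much higher. Report every seed's accuracy, chance level and p-value, and describe the signature as fragile if significance comes and goes.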